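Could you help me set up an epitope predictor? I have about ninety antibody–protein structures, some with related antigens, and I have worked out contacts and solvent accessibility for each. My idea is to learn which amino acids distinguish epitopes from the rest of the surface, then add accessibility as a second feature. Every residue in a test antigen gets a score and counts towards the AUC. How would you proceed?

Your labels arise where an antibody touches a folded protein, so the positives lie almost entirely outside, while the negatives include the whole core. Much of the usable composition signal is therefore surface versus core. Comparing epitopes only with other surface leaves a much weaker contrast, and adding accessibility afterwards won't fully repair that.

1. Split the antigens into folds by homology. Call residues within 4 Å of the antibody epitope, and put all others in the background, however deeply buried. This choice matters most.
2. Down-weight redundant sequences, add pseudocounts, and fit L(a) = log[p_epitope(a)/p_background(a)] on the training folds.
3. On the biological assembly without antibody, sum L within Cα distance k, weighting by 1 − 0.8d/k at distance d. Search 4–28 Å, expecting a wide radius to work best.
4. Tune α in (1 − α) × sum + α × exposure, taking exposure as the negated neighbour count in the side chain's half-sphere. Expect only about 0.01 more AUC.
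5. Compute AUC per antigen, dropping its other known epitopes from the negatives, and compare models by paired family averages.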